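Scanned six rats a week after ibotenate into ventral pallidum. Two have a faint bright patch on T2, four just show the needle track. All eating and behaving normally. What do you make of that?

That's compatible with successful lesions, though the scans can't confirm them. T2 oedema is most extensive early and often fades by a week, so the four may be lesioned too. Normal eating is more concerning if you intended large bilateral lesions, since posterior ventral pallidal damage often causes aphagia. Unilateral or partial lesions can leave feeding intact.

1. Check track positions and early postoperative weights for misplacement or a transient feeding deficit.
2. If you can spare them, perfuse one rat with a patch and one without for NeuN and Nissl, with substance P to outline the ventral pallidum.
3. If neurons survive around a well-placed tip, check for blockage and make fresh ibotenate at pH 7.4.

Next time, scan within a day. At 7 T, NMDA oedema can be clear by one hour, though it overstates lesion size severalfold. Your toxin, site and scanner may differ, so check both times against vehicle controls and NeuN before excluding rats.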